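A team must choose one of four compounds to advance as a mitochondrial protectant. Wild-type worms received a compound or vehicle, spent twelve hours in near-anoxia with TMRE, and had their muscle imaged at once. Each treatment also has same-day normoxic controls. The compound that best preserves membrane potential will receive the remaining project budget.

**1. What would a quick ranking by mean brightness get wrong?**

It could reward a compound that increases aggregation. After hypoxia, TMRE also stains mitochondrial protein aggregates, which can disguise lost potential.

**2. What should determine the ranking?**

Detect puncta with fixed settings, enlarge them by one resolution width and drop them from the mitochondrial mask. Rank on the remaining background-subtracted median per worm, relative to normoxic controls. Score puncta separately.

**3. What should precede funding?**

Because the bias is unmeasured, check whether exclusion changes the winner and whether FCCP eliminates the retained fluorescence.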